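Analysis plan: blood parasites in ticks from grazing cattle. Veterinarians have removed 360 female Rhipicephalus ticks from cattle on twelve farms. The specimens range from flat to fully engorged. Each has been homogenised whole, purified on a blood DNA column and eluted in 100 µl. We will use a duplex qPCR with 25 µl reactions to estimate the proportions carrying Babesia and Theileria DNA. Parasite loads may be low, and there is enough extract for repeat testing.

A quick screen at 10 µl could score infected ticks as negative. Extracts of host-collected ticks, flat ones included, can block one target entirely despite column purification, while other extracts give normal Cq values. Evidence comes from Ixodes and is mixed between laboratories, so we will check our own material.

1. We will screen 2 µl of undiluted extract in duplicate.
2. We will select 48 negative extracts covering all feeding stages and test each at 2, 5 and 10 µl, with 10,000 copies of both targets per reaction added to the master mix. A spike-only control will run alongside.
3. We will count complete failures separately for Babesia and Theileria, and also inspect Cq. Only a volume with no failures will be accepted, even if that means going below 2 µl. Zero failures gives an upper 95% limit of about 3/48, or 6%.
4. Negatives obtained above the accepted volume will be retested before we calculate prevalence. Failure rates will not serve as correction factors, because selecting negatives enriches for inhibition.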